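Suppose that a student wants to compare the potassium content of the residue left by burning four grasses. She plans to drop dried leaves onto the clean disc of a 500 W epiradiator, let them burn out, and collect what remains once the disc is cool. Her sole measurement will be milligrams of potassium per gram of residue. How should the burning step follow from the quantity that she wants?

Start from how each number arises. An ignition delay equals the time of first flame minus the time of placement. For grass on a bare 500 W disc these moments coincide, which is why timed comparisons hold the leaves on mesh 1 cm higher. Her number, however, is potassium mass divided by residue mass. Neither term is a time, so immediate flaming costs her no data. She should burn the leaves directly on the disc as planned, treating each batch alike and cleaning between species, and then weigh and analyse the residue.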